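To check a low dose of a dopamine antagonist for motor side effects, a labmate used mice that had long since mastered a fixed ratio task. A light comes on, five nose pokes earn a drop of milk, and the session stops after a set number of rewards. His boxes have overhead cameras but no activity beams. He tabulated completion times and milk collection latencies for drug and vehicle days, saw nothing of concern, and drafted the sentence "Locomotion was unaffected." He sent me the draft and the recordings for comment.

My review said that his table supports only a statement about trained performance. Poking at a light and fetching milk are cued, heavily rehearsed actions. Such actions can persist under a degree of dopamine blockade that already reduces self-initiated movement. A mouse could earn every drop on time while exploring much less between trials. Changing the schedule or replacing beams with a camera does not remove that possibility, so I suggested these steps.

1. State the two expectations separately. At marginal exposure, task timing may hold while spontaneous travel falls.

2. Track each mouse's body centre in the videos, using identical settings on drug and vehicle days. This matters most, because it supplies the measure his claim lacks.

3. Divide distance travelled by minutes recorded, since session lengths vary. Do this separately for the area by the poke hole, the area by the milk well and the remaining floor. Look also at movement between trials, because trips to the well belong to the trained routine.

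4. Divide each animal's drug rate by its vehicle rate from the same experiment, and summarise those ratios with confidence intervals. Ratios reliably below one indicate reduced activity whatever the latencies show.

5. Interpret the location. A decline only by the poke hole suggests less task engagement, while a decline everywhere suggests general motor suppression.

6. If activity is reduced, write that the dose lowered movement while sparing trained responding. Should he want an effect on the task itself, he should pilot a longer delay before a larger dose. He should also check the conclusion with a second antagonist at that receptor, given its own vehicle days.

I cautioned that the evidence for this difference in sensitivity is slim and comes from another schedule, so his videos must settle the matter for this one. They cannot tell him whether any slowing arose in the brain.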